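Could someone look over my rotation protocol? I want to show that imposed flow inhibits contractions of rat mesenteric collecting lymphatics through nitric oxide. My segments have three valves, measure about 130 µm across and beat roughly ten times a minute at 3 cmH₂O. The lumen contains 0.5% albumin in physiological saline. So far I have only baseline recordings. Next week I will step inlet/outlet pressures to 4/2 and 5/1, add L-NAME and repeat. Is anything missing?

Best answer: Change the segment length before you start. With three or four valves, you will probably see no inhibition at those pressures, leaving L-NAME nothing to block. The likely reason is that a longer vessel passes less flow at a given gradient, so its endothelium feels too little shear.

Trim to two valves. Most such segments respond in your present saline, and frequency falls by about half. Record two minutes each at 3/3, 4/2 and 5/1 cmH₂O. Return to 3/3 and require at least 75% of the original amplitude within ten minutes. Then bathe in 100 µM L-NAME for 20–30 minutes and repeat.

You can also get most long segments to respond by including 1 mM L-arginine in the perfusate, but treat them as a separate, enhanced group. Arginine competes with L-NAME, so continued inhibition there would not show independence from nitric oxide. Don't compensate with 1 mM L-NAME, which gradually weakens contractions even without flow.

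These expectations are not widely replicated, so try both lengths on your own pipettes first.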